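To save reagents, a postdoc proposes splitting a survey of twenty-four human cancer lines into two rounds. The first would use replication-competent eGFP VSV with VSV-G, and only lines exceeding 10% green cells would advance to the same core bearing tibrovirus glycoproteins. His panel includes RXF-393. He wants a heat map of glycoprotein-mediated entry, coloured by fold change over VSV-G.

Remove the cutoff and expose all twenty-four lines to every envelope. Failing with VSV-G does not make a line unusable: RXF-393 resists it, yet the identical core infects those cells efficiently through Bivens Arm or Beatrice Hill virus G. The saving in reagents would cost him genuine hits. Fold change would also give the hottest colours to lines where VSV-G happens to be weak. He should retain whichever lines respond strongly to any envelope and colour the map by percentage of green cells, giving VSV-G its own column.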